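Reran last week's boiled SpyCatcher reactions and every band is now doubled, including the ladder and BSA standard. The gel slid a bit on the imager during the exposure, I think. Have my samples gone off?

Your samples are almost certainly fine. Degradation wouldn't double the ladder and BSA too, but a gel sliding during the exposure would.

- Reimage the same gel. Drain excess liquid, lay it on a clean tray and let it settle for a minute. A damp tissue against one edge will stop it creeping.
- If it's Coomassie stained, look at it on a light box. Single bands by eye confirm that only the image was affected.
- If the gel itself shows doublets, suspect the run and repeat with a fresh gel and running buffer.

Don't quantify from the doubled image. The SpyCatcher bond is covalent, so you can reuse the samples if you've already binned the gel. For timed coupling percentages, use last week's gel or a fresh reaction, as leftover partners may keep coupling in storage even after boiling.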